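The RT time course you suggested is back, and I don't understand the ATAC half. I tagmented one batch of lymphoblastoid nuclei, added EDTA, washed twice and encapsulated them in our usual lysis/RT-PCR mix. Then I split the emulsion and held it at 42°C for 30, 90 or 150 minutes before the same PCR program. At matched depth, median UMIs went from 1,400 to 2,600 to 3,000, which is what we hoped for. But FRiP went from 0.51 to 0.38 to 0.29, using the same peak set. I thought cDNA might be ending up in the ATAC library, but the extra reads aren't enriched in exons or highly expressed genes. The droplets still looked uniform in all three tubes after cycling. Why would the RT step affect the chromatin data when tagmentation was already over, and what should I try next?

My best bet is that tagmentation restarted in the droplets. EDTA only pauses Tn5, and unused, adapter-loaded enzyme can stay bound in nuclei through two washes. Your RT mix restores magnesium just as lysis exposes closed chromatin, so longer at 42°C means more insertions outside peaks. Your checks already argue against cDNA and droplet merging.

The less likely cause is loss of real fragments during the hold, for example to a nuclease. Your existing data can help distinguish these: estimated ATAC library complexity per nucleus should rise with new insertions and fall with degradation.

For a direct test, add a little lambda DNA to tagmented, washed nuclei in bulk lysis/RT mix and hold for 0, 30 and 150 minutes, with untagmented nuclei as a control. Amplify and sequence shallowly. Lambda insertions that accumulate with time confirm active Tn5.

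In the same experiment, I'd compare these fixes at 90 minutes:

- Suppress the carryover, my first choice because it should spare your UMIs. Add 1 µM decoy DNA, a duplex your primers cannot amplify, to soak up Tn5. Also add 0.5 µM 3′-blocked oligo complementary to the Tn5 adapter, to stop free adapters priming. Both go in the master mix, and these are final reaction concentrations. Try them singly and together, since either may suffice. Retitrate for your Tn5 load if needed, and check that the blocker doesn't inhibit barcoding.
- Remove more enzyme. After stopping with 20 mM EDTA, include roughly 50 µg/ml heparin or 300 mM NaCl in the first wash to loosen bound Tn5. Treat these as starting points, check nuclear integrity, and wash twice more, especially as heparin inhibits RT and PCR.
- Halve the Tn5. This reduces carryover, though it may cost some real fragments.
- Soften the lysis. Less detergent should keep chromatin better protected during RT, but check that fragment release and UMIs hold up.

Take the best into droplets and judge it on unique fragments in peaks, TSS enrichment and UMIs as well as FRiP. If lambda stays clean and complexity falls, incubate a purified ATAC library in the mix and replace whichever reagent degrades it.

I'd drop the 150 minute condition, since 90 already gives 87% of the UMIs. If you need data before this is fixed, use about 60 minutes, which by interpolation should give around 2,000 UMIs and a FRiP of 0.44. Lowering MgCl₂ towards 2 mM can also help FRiP, again at a cost in UMIs.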